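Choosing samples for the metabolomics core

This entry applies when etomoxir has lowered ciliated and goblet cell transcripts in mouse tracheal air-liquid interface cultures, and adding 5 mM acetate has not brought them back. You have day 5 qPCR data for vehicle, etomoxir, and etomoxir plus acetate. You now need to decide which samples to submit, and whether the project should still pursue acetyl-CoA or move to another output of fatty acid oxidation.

1. Hold the submission and repeat with an acetate-only arm, using three independent cultures matched for pH and sodium. Acetate or citrate at 5 mM can itself block differentiation, possibly through feedback on fatty acid oxidation. Showing that acetyl-CoA rose would not make your failed rescue interpretable.

2. Calculate (acetate alone − etomoxir)/(vehicle − etomoxir) from mean log expression. This approximates the best possible rescue, so a value near zero gives no grounds for dropping acetyl-CoA.

3. If acetate suppresses markers, titrate down and repeat. Submit rescue samples only from a harmless dose, if one exists.

4. Separately inhibit SLC25A1 and ATP citrate lyase from airlift, without etomoxir, and score ciliation around day 10. This asks whether a cytosolic shortage reproduces the defect.

5. Check depletion yourself through histone acetylation, and try knockdown or BMS-303141 before accepting a null. Blockade can reduce ciliation, but labs' results are mixed, and ACSS2 can compensate.

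6. Redirect toward outputs such as glycosylation if depleted cultures differentiate normally. That argues against a cytosolic shortage, although the mitochondrial pool remains untested.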